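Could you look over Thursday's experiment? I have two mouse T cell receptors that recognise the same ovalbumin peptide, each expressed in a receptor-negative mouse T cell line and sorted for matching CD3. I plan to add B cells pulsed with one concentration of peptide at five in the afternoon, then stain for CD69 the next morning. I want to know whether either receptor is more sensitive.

Set up in the morning and stop both cocultures after about 4 hours. CD69 builds towards a ceiling, so overnight a receptor needing roughly ten times more peptide can catch up and look just as good. Compare fluorescence intensity and percentage positive against wells without peptide. Four hours rests on limited evidence, so try 2, 4, 6 and 20 hours in your mouse cells, and pick a time when the stronger line is above background and still climbing. If the lines tie, look earlier before calling them equally sensitive.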